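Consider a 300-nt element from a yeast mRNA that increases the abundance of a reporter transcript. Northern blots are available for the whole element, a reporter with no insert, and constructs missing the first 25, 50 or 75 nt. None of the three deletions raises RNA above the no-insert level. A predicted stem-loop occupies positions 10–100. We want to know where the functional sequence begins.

Declaring the first 25 nt essential could misplace the boundary by about 100 nt. To see why, suppose activity requires both that the core is present and that its surroundings let it work.

A positive result establishes both conditions. A negative result cannot identify which failed.

Once trimming removes necessary sequence, further trimming cannot return it. Interference, however, can be trimmed away. All three deletions leave a stem-loop fragment that might mispair with the core, so their agreement cannot separate the explanations.

The explanations can diverge once that fragment is gone. Therefore, delete 100, 108 and 116 nt, and calculate A = (construct − no insert)/(whole element − no insert). Set a threshold from control scatter. Any reproducible pass shows that everything removed is dispensable here, overriding the longer failures.

It follows that the shortest passing construct gives the provisional boundary. Continue until deeper deletions, including the next complete domain, remain negative. If none passes, keep the original boundary.

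This argument shows that recovery is possible. Its frequency and mechanism remain unestablished.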